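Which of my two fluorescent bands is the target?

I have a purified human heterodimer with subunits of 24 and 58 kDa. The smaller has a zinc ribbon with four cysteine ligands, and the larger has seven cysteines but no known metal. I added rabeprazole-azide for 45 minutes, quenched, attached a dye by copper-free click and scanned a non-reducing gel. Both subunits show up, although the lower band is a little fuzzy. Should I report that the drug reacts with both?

Not yet. You would get the same picture if the probe reacted at the ribbon and then hopped to the big subunit. It is held by a disulfide, and unblocked cysteines can take it over or knock it off, including ribbon ligands freed when the modified site loses zinc. By the time you quench, that has already happened.

Put N-ethylmaleimide (NEM) in together with the probe, and shorten the reaction. NEM traps those attacking thiols but mostly spares cysteines holding zinc, which can still be labelled.

Using buffer with no reductant or chelator, set up four tubes with 2 µM azide probe and 0, 1, 10 or 50 mM fresh NEM, all final concentrations. Give them 10 minutes at room temperature, click immediately, and keep the gel non-reducing. If the label was hopping, the 24 kDa band should tighten as the 58 kDa band fades. Use the least NEM that achieves this, since too much attacks zinc sites. There is little evidence on how well this carries between proteins, so do run the whole series. Also reduce one labelled aliquot, which should erase its fluorescence.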